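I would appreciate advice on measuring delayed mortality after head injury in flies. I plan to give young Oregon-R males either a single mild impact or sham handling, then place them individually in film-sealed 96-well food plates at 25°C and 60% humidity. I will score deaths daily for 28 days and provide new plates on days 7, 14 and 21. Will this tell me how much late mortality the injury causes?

Your Oregon-R males would spend seven days in each plate. On that schedule, fewer survive four weeks than when plates are replaced every 2–3 days, even without injury. Housing deaths could therefore pass for late effects of the impact, and subtracting sham mortality may not correct this if injured flies respond differently. Bigger wells do not solve it. Keep your daily counts, but move injured and sham males to entirely fresh plates on the same days, every 2–3 days, through day 28.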